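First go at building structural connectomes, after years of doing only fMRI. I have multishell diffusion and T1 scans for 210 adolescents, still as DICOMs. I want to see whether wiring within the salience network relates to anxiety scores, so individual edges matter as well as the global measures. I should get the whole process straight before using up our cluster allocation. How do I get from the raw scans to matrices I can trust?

I'd use QSIPrep followed by MRtrix3, piloting on ten subjects to check quality and cost.

Convert to BIDS with dcm2bids and check for reverse phase-encoded images or fieldmaps (without them, use Synb0-DisCo). Run denoising, Gibbs removal, and motion, eddy and distortion correction, plus FreeSurfer on the T1s. Inspect gradient orientation and T1 alignment, and set motion exclusions before looking at anxiety scores.

Fit multishell multitissue CSD with group-average response functions, then run mtnormalise. Generate ten million iFOD2 streamlines per person with anatomical constraints, backtracking and dynamic seeding. Apply SIFT2, sum its weights with tck2connectome, and multiply by each subject's mu for comparability. Schaefer 200 plus amygdala and other subcortical regions gives you salience labels; use 400 as a sensitivity check.

Unlike fMRI edges, these can be reproducibly false or missing. Preselect salience edges present in most subjects, say 75%, and view their streamlines with connectome2tck. Track the pilot subjects twice to identify unstable edges.

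Check anterior cingulate to insula before filtering, as front-to-back bundles often divert its streamlines. If it's scarce, align subjects and, within that deep frontal crossing, divide each direction's fiber orientation amplitude by its across-subject standard deviation, favoring weak but consistent directions. Then refit spherical harmonics and retrack. This is untested with multitissue CSD, so check that gains are selective and follow the extreme capsule, and report both versions.

Adjust for age, sex, motion, brain volume and any site differences, using FDR for individual edges or network-based statistics for subnetworks. Check global measures across thresholds, and expect small effects. Budget several hours and 5 to 10 GB per tractogram, and keep them until your parcellation is final.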